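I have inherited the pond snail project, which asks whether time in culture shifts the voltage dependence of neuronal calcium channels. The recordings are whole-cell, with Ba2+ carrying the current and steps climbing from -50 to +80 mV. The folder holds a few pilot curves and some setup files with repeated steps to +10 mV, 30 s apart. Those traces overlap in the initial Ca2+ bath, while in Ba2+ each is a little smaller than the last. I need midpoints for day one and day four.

That Ba2+-only shrinkage would depress my later steps and probably drag the midpoints negative. Waiting may not help, since similar decay in Trichoplax CaV2 survives 60 s rests at -100 mV. I'll borrow what stops it there, stepping to -200 mV for 50 ms immediately before every test voltage, at both culture ages.

Such decay is known in snail neurons, but these settings may not transfer. First I'll repeat +10 mV steps with and without the prepulse in each ion, watching leak. I'll adopt it if Ba2+ peaks level out and Ca2+ peaks are unchanged.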